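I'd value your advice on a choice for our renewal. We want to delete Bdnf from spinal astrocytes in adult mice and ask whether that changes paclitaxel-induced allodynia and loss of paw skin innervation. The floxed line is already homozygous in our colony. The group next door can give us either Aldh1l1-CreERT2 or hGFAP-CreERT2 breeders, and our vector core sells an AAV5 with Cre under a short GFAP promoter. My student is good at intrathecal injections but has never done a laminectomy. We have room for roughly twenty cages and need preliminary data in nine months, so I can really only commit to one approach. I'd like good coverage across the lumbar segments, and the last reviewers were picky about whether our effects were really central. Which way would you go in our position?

I'd use the AAV5, injected directly into the cord. Both Cre lines hit brain astrocytes and can hit peripheral glia, and two crosses would consume most of your nine months. Aldh1l1-CreERT2 can reach Schwann cells, at least in tongue, and they can make BDNF, so you'd have to rule out deletion in paw nerves. Intrathecal delivery risks ganglion transduction and patchy cord coverage.

1. Have your student learn injection through the intervertebral spaces around T13 to L1, which avoids laminectomy.
2. Pilot two or three sites per side, about 300 nL each, in reporter mice. Check L3 to L5 coverage, ganglia, nerve and neuronal leak, which matters greatly for Bdnf. Lower the titer if neurons label.
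3. Wait three to four weeks, retest baselines, then start paclitaxel, with Cre-free virus controls.

If leak persists, switch to a GFAP-Cre vector with neuronal microRNA detargeting. Aldh1l1-CreERT2 is better only if coverage outweighs proving a central site.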